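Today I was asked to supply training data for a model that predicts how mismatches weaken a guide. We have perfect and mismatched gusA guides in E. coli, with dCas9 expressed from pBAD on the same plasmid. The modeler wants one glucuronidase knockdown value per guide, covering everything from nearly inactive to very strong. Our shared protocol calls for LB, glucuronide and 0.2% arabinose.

The model needs real differences between guides, and that much arabinose would flatten them by suppressing GusA itself. Normalizing to a matched control cannot recover them. I will collect the data without arabinose, since leaky pBAD can provide enough dCas9 for roughly 100-fold repression. Leak depends on the construct, so I will first confirm that glucuronide raises no-guide activity about 100-fold and that good, perfectly matched guides largely reverse this. If all are weak, I will try tiny arabinose doses that spare the control. Each training value will be induced control activity divided by guide activity.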